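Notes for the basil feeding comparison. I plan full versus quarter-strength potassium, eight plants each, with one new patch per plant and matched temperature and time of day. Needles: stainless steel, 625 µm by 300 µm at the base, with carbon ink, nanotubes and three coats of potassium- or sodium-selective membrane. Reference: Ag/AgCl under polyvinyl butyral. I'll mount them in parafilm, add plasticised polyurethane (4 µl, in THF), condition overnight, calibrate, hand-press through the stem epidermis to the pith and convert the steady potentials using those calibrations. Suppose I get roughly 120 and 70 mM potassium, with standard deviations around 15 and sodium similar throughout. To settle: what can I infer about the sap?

I can infer that quarter-strength feeding lowers potassium in the stem sap by about 50 mM, or roughly 40%, with no evident change in sodium. The standard error of the difference is 7.5 mM, giving a 95% interval of roughly 34 to 66 mM.

Could insertion scrape the coatings enough to invalidate the calibrations? Basil stem is soft, and the polyurethane forms a tough, flexible cover over the sensing layers. To create this result, damage would have to shift one feeding group by about 14 mV relative to the other, across separate new patches inserted in the same way. Torn membranes would more likely give unstable potentials and wide scatter in both groups, including on the similarly built sodium needles. Steady readings, modest scatter and matching sodium make damage an implausible explanation, so I'll use the calibrations as planned.

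I'll report about 120 versus 70 mM in the local stem fluid. A fourfold cut in supply less than halves the concentration, consistent with plants regulating their potassium uptake.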